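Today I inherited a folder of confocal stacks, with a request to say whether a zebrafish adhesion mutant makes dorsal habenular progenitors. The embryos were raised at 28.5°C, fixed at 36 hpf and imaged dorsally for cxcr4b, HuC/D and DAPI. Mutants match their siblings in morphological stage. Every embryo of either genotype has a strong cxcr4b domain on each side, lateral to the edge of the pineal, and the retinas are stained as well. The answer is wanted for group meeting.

My first thought is whether these paired domains could be something other than habenulae. That is a real concern around 28 hpf, when pineal projection neurons provide most of the epithalamic cxcr4b and habenular expression has barely started. At that age, an embryo lacking progenitors can still show two convincing patches.

These embryos were fixed at 36 hpf, though, when habenular expression is robust, and the counterstains place the domains outside the pineal. The siblings are all positive and the mutants are keeping pace with them. I can read the staining at face value.

I will do the ordinary scoring, with genotypes hidden, recording the left and right domains for each embryo and then comparing the groups. For the slide, I will choose sections at matching depths and use identical display settings.

My answer will be that cxcr4b-positive dorsal habenular progenitors form on both sides in this mutant. Whether they later mature normally is a separate question. The one I was asked needs no new collection.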